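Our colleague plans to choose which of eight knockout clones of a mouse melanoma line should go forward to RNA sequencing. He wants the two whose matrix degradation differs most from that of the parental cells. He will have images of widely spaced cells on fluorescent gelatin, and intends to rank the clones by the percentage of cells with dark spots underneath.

This ranking could discard the most altered clones. In one mouse melanoma line, spots away from cells can change severalfold while that percentage barely moves, so he should check his clones for them. Alongside the percentage, he needs underlying spots per degrading cell and, separately, outside spots divided by cell-free area. Pooling would hide the difference. Seeding and timing must match, with a cell-free coverslip to estimate false spots. Distant spots alone would not identify a secretion phenotype, since they might be footprints. If they exceed the blank, he should choose clones using both compartments.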